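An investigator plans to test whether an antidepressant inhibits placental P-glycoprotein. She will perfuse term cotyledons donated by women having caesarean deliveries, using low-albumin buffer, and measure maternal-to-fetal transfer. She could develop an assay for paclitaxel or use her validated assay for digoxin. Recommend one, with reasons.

Model answer. Inferring pump activity from transfer across a tissue can mislead if the substrate has a way to dodge the pump, because inhibition then looks too small. Mouse placenta is such a case. Narrow, poorly permeant digoxin probably passes through gap junctions joining two syncytial layers, avoiding the P-glycoprotein between them. There, bulky, lipophilic paclitaxel is preferred, with a correction for binding.

That escape requires two coupled syncytia. These cotyledons are human and have only one, with P-glycoprotein directly facing the maternal perfusate. The mouse argument therefore gives no reason to develop a new assay. She should use digoxin, benefit from its low binding and limited metabolism, and compare transfer with and without the antidepressant.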